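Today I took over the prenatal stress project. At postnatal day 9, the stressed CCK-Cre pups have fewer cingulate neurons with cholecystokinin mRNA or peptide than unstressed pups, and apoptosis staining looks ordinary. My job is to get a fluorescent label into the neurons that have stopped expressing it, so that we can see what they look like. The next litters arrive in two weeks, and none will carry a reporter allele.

Losing cholecystokinin need not put them beyond a Cre-dependent virus, since Cre protein may still be there. I can't assume that, because evidence for retention is thin. I'll stain day 9 sections from both groups for Cre, paired with peptide and separately with mRNA. What I need is a larger proportion of Cre cells lacking cholecystokinin after stress, with Cre totals unchanged. If I see that, I'll inject a fast herpes simplex vector on day 9 and collect on day 12. I'll image every labeled neuron, since requiring cholecystokinin would remove the ones I want.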